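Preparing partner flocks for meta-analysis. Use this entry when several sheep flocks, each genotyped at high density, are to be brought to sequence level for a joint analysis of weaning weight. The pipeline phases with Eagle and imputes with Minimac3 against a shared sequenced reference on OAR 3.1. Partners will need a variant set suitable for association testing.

1. Submit the autosomes whole. Minimac3 completes them all. Cutting 70–74 Mb from chromosome 10 is the remedy for FImpute 2.2, which can otherwise abort that chromosome.

2. Cross-validate in five folds, removing each fold from the reference and masking it to array density. This supplies known genotypes against which to score the calls.

3. Correlate true and imputed genotypes at non-array variants, and average within non-overlapping 1-Mb windows. The overall value exceeds 0.9 even though several regions fall short of 0.7, including that chromosome 10 segment and the major histocompatibility complex on chromosome 20.

4. Mark windows that trail far behind the others. Treat 0.7 as a rule of thumb, and read associations in those windows cautiously.

5. Retain variants whose Minimac3 R² exceeds 0.4, which puts nearly every window over 0.9. Warn partners that roughly a third of intergenic and two-thirds of missense variants will go, since their candidates may be among them.

6. Release the filtered genotypes together with the window table, so that every flock's results carry the same warnings.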